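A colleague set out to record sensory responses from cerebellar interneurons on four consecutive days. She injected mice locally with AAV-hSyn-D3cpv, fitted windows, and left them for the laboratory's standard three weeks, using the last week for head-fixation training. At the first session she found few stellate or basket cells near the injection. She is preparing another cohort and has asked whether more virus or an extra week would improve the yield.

Either change could make matters worse, because the cells may already have expressed the indicator and died. Under direct synapsin expression, these interneurons are bright by days 3–4. They may stay usable only until about day 6, or about day 12 with mannitol, and death follows axonal blebbing within a few days. She should build the next schedule backward from that limit.

1. Choose a cautious deadline, with injection as day 0. Use day 5 without mannitol, or day 10 with intraperitoneal mannitol (15%, 30 mL/kg) given 15 minutes before the virus.

2. Calculate the latest start as deadline − (sessions − 1) × spacing. Without mannitol, four daily sessions would have to begin on day 2, which is too early. With it, they must begin by day 7, so days 5–8 leave some slack.

3. Complete handling, apparatus familiarization and any injection habituation before surgery. Allow about three days of recovery, then train head fixation and map cells on days 3–4 if the mice are well. A full week of training requires an earlier headplate surgery.

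4. Pilot the actual batch and dose. Collect stacks of the same cells every two to three days from day 3, looking for beaded basket axons, swollen somata and missing cells. Reset the deadline to two to three days before the first change.

5. Repeat the stacks at every session and about three days after the last. Flag recordings that shortly precede damage, and counterbalance any treatments. Inspect fields never imaged before, since damage there argues against the laser as the cause.

Moderate brightness and normal resting calcium do not establish health. The timings are also thinly supported, and the mannitol figure assumes a window fitted a day after injection. Lower titers or more distant cells may allow much longer, but she should book early until her pilot shows that.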